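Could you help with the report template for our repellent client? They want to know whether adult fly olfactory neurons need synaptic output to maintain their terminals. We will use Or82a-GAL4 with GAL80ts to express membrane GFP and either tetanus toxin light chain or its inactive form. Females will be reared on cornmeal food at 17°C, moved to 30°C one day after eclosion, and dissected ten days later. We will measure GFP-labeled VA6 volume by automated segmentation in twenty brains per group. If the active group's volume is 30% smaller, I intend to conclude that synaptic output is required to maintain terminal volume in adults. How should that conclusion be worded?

Start with what the comparison holds constant. Both groups spend ten days at 30°C, so heat and age cannot alone explain a difference, and the inactive toxin controls for the burden of making a foreign protein. GAL80ts should keep expression low at 17°C, which makes a developmental defect unlikely. The glomerulus is still maturing a day after eclosion, though, so a smaller final volume could reflect less early growth as well as shrinkage. Twenty brains per group is reasonable for a 30% effect.

Next, consider what the software measures. It finds voxels bright enough to count as GFP, and that GFP depends on the Or82a promoter, GAL4 and the health of the cell. If active toxin dims the label, a fixed threshold will draw a smaller boundary around unchanged terminals. That is a risk rather than a known fault, and a densely labeled glomerulus usually has a fairly sharp edge. Normalizing each brain to its own signal addresses it using the same images.

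The harder step is from toxin to synaptic output. Tetanus toxin cleaves neuronal synaptobrevin, which supports evoked transmitter release but also participates in membrane trafficking and turnover within the neuron. Losing it could therefore damage terminals, or eventually whole cells, independently of transmission. The inactive toxin cleaves nothing, so it cannot separate those routes. Nor can volume distinguish smaller terminals from fewer surviving axons. Over ten days of expression these possibilities matter, because each would produce exactly the result you plan to attribute to lost output.

Word the conclusion this way: “Adult-onset tetanus toxin expression in Or82a neurons reduced GFP-labeled VA6 volume by 30% relative to inactive toxin. This is consistent with a role for synaptic output, but does not establish a requirement, since transmission-independent toxicity or neuron loss could contribute.” Segment relative to each brain's own brightness. I am confident in that narrower claim if the difference holds.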